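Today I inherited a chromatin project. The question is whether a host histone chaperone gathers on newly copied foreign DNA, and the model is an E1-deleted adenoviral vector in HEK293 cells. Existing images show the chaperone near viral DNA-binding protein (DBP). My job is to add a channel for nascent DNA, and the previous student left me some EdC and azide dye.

Those reagents would mislead me. In HEK293, viral DNA replicates yet barely labels with EdC, so active sites would look idle. I'll pulse with 50 µM 5-vinyl-2′-deoxyuridine at 16–20 hours after infection instead. Once the cells are fixed, permeabilized and immunostained in red and far red, they get fresh 50 µM acridine orange–6-methyl-tetrazine in PBS for 4 hours at 37°C. Plain tetrazines miss this label, so the intercalating probe is essential. Before scoring the chaperone, I'll confirm that signal follows DBP and drops when I omit the nucleoside.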